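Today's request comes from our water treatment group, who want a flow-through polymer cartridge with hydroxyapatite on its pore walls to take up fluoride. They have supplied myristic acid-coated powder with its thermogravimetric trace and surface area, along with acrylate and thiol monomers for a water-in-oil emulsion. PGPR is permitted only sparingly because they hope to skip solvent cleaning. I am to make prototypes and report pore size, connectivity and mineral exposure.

A cartridge needs windows between its pores, and particles alone tend to leave none. PGPR can help, provided I hold it back until just before the last water goes in. Earlier, mixed straight with the powder, it can keep a stable emulsion from forming. Later, with the water complete, this sparing amount could leave me a plug that passes nothing. The last water probably makes fresh droplet surface that PGPR can reach.

I will start with the trace, dividing the fraction lost between 200 and 600 °C by both the acid's molar mass and the powder's specific surface area. I want 17–38 µmol/m², with particles around 50 nm and clumps sieved away. The monomer blend should be runny, about 6–7 cP.

Initiator and 8.5 wt% powder go into that blend for 2.5 minutes at 2,500 rpm in the centrifugal mixer. That ends the machine's role, since it may not emulsify a particle system however well it handles surfactant ones.

Beside me I will have PGPR, weighed at 2.5 wt% of monomer and cut 1:1 by mass with thiol that counts toward the recipe. I also need three aliquots of 1% w/v calcium chloride to curb ripening, totaling about 68% of the emulsion volume. I will hand-shake the first aliquot in with 25-second bursts, repeat for the second, **add the diluted PGPR, and only then add the third**. Once shaken smooth, the batch can cure.

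Electron microscopy of snapped pieces will show pore size and windows, and alizarin red will reveal surface mineral. I will test flow and leaching on uncleaned pieces. For more openness I can try less powder or, separately, more PGPR, which also shrinks pores.

Support for this timing is only qualitative, and not every lab finds the same. Before promising cartridges, I will check it against matched doses added at the start and after all the water.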